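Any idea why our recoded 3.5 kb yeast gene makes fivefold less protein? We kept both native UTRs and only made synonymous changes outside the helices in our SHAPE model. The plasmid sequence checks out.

My first bet is poorer codon optimality, which in yeast both slows translation and speeds mRNA decay. Compare the two versions in sliding windows, and restore native codons wherever you've introduced rare runs or known inhibitory codon pairs.

Next is a pairing your model missed. Bases drawn as unpaired may contact a UTR or distant coding sequence in cells, especially if you probed refolded RNA or capped the pairing distance. Recoding can also create a premature polyadenylation or cryptic splice site, which you'd fix by reverting that patch.

Run a Northern against the native construct, using a probe to shared sequence. Shorter RNA suggests misprocessing, while less full-length RNA suggests decay, probably codon-driven if deleting DHH1 narrows the gap. Normal RNA points to translation or protein folding, and a cycloheximide chase will show whether the protein is unstable.

In parallel, swap native sequence back in quarters and assay several transformants each. Gradual recovery suggests overall codon usage. If one segment rescues, narrow it down and search it for complementarity to the rest of the transcript. Also fold the native mRNA without SHAPE or a distance cap, since either can hide a distant partner. Test any match with compensatory mutations, even if a strand is reactive. If you just need expression, keep that segment native and move on.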